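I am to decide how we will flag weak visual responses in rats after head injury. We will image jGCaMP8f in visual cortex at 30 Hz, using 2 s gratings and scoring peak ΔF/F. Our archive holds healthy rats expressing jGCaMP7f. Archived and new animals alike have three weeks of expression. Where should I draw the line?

Expression time is the obvious worry, but it matches. What bothers me is that my only picture of normal comes from a different sensor. A borrowed number carries its source's behaviour with it. An oxidant dose that merely delays bacteria in broth can leave agar plates empty, probably because scattered cells cannot clear it together.

My archive is the broth, and I suspect it would make healthy rats look injured. In mouse grating experiments at 30 Hz, jGCaMP8f peaks are about 0.4 times those of jGCaMP7f, despite larger single-spike responses. Brief peaks fall between frames, and there is probably less build-up during spike trains.

For rats, 0.4 is only a guess. I will image uninjured jGCaMP8f rats with our exact stimulus, frame rate and analysis, and draw the line from the spread of their per-animal scores.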